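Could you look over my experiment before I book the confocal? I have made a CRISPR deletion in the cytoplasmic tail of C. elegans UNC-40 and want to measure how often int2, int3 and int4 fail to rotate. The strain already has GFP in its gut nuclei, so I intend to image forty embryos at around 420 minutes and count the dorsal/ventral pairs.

Score the cell boundaries, using intestinal and general membrane reporters in two colours. Nuclei can lie dorsally and ventrally in unrotated cells, so your count could make a severe allele look weak.

In transverse slices, take the ventral neurons and the hypodermis between the dorsal muscles as midlines. A ring has rotated only if both boundaries have left them in the same rotational direction, placing one cell above the other. Also image every eight minutes or so from before 340 minutes, tracking the original right cell to catch backward turns.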